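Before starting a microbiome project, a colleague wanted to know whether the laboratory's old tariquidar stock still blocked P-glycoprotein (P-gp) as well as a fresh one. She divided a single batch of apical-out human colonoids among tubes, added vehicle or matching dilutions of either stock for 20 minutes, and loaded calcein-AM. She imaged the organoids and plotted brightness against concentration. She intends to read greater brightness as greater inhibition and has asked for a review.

Her interpretation is sound. The deciding detail is that every tube holds the same apical-out batch, divided just before a brief treatment. Esterase content is therefore comparable, and the pumps discharge into the surrounding medium.

There would be reason to object if she were comparing conventional colonoids from hosts with different microbial histories. Microbes can raise intestinal carboxylesterases sharply while also raising P-gp, and because esterases generate the calcein signal, brightness and pumping can climb together. With the apical surface inward, expelled dye also remains inside the imaged object. Such images cannot rank the groups by efflux. Neither difficulty applies to her tubes, where extra retained dye reflects a blocked pump.

She should finish the analysis as planned. That means subtracting background, averaging organoid intensities within each tube, and dividing by the vehicle mean. She can then fit a concentration-response curve for each stock and compare the half-maximal concentrations over independent repeats. If the old stock consistently needs a higher concentration to produce the same brightening, it has lost potency.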